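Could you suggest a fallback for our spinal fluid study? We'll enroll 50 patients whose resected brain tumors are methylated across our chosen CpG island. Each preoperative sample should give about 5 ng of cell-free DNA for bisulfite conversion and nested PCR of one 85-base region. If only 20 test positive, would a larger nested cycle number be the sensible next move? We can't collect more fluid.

Many would wonder whether these tumors carry the marker at all, but your enrollment rule settles that.

What concerns me is that everything rides on one small piece of a very scarce target. If that piece never enters the tube, no amount of copying will reveal it, although neighboring pieces may be there. Your 85 bases are such a piece, and extra cycles could leave you wrongly convinced that the other 30 samples hold no tumor DNA.

With similarly meager urine DNA, assays for different regions and strands of an island often pick up substantially different patients. Sampling is the likely reason, though it is unproven, and spinal fluid needs its own check.

I would design a second short amplicon elsewhere in the island, on the other strand, and run both from the outset. If it detects 15 alone, independence predicts 20 + 15 − 300/50 = 29 positive by either. Trimming the gain by 30%, provisionally, leaves about 26. Compare that with a pilot on real fluid. Include tumor-free patients, because each assay brings its own false positives, and reset your threshold against the specificity you need.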